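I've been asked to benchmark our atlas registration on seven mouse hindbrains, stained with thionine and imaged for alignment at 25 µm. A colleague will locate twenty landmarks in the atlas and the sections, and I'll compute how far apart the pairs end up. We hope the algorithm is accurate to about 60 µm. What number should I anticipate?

I'll be collecting one figure from two fallible steps. Anything pooled like that flatters or blames whichever part it's named for. In yeast nuclei, total staining for the protein RPA should exaggerate DNA trimming, because it includes clumps that form even without trimming. My extra ingredient is her placement error, so I could see a couple of hundred micrometres and declare failure with the algorithm on target.

An expert can miss by several times as much as the registration, though I need her own figure. Marking again won't show where she's reliably wrong. I'll build an obliquely resliced, warped stack from the atlas, keeping the transforms, then have her mark it blind and register it unchanged. Annotator, algorithm and combined errors each get their own column.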